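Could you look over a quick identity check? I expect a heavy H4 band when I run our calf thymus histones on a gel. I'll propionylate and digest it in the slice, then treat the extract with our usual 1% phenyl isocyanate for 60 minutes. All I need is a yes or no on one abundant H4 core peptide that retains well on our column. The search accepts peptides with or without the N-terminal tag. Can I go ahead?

Yes, your usual recipe will answer this question. On propionylated histone peptides recovered from a gel, it does leave an appreciable portion without the phenyl isocyanate (PIC) tag. That matters when you quantify tagged peaks, especially weak ones, and is why such work defaults to 5% PIC for 90 minutes.

You only need to establish that a plentiful, well-retained peptide is present, and your search recognizes it either way. Dividing its signal between two acceptable forms will not turn a yes into a no.

Extract without formic acid and prepare 10 µl of peptides in triethylammonium bicarbonate at pH 8.5. In the fume hood, add 3 µl of fresh 1% PIC in acetonitrile, then hold at 37 °C for 60 minutes. Acidify with 8 µl of 1% trifluoroacetic acid, desalt and inject. Leave the N-terminal addition of 119.0371 Da optional in the search.

Proceed as planned, and count a convincing fragment spectrum from either form as confirmation.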